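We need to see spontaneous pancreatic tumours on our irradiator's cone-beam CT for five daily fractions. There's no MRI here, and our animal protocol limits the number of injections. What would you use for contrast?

I'd use one intravenous injection of Fenestra LC, starting from the supplier's dose, about 24 hours before planning. Although it's a liver agent, it accumulates slowly in spontaneous KPC tumours and can keep them visible for at least six days, covering all five fractions. Look for a patchily bright mass, distinguished from liver and spleen by shape and position. Include its dim parts when contouring, especially later, when contrast is strongest at the rim. Adjacent diseased pancreas might enhance too, so use ultrasound, if available, to confirm the tumour's extent.

If you can spare a second injection, or uptake is poor, 250 microlitres of intraperitoneal iohexol about eight minutes before the planning scan outlines the mass, though you need ultrasound to identify it. It fades within an hour, so match to the spleen and other landmarks on later days, allowing about 2 mm of margin initially. If five injections are allowed, using it daily is a cheaper alternative. Intravenous iohexol washes out too quickly to be a good use of your allowance.

To define the bowel border without needles, you can add oral iohexol, starting with about 0.2 ml at 30 to 50 mg iodine per ml, about ten minutes before scanning for stomach and duodenum, or 30 to 60 for lower loops. It adds nothing to intraperitoneal iohexol. Check whether gavage counts towards your procedure limit.

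Try this on one or two tumour-bearing mice first, since uptake in other models is uncertain and cone-beam soft tissue contrast varies a lot between machines. Keep feeding times consistent, because stomach filling moves the pancreas, and override enhanced regions to soft tissue in the plan so that they aren't treated as bone.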